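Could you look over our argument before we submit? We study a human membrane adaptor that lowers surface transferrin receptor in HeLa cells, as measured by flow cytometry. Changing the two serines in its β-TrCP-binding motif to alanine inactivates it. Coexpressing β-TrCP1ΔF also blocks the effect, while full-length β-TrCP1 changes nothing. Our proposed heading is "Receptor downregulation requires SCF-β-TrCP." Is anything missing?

For now, write "Downregulation requires an intact motif and is blocked by a motif-binding β-TrCP fragment." Your mutation destroys the site that ΔF covers, so either could exclude some other partner. The full-length control cannot settle this, because it might let go where ΔF stays bound.

The experiment to prioritize removes the endogenous ligase receptor.

1. Knock out both β-TrCP1 and β-TrCP2, verify their loss, and prepare an add-back line.
2. Transfect parental, knockout and add-back cells with empty vector, wild-type adaptor or serine mutant.
3. Divide each surface signal by that line's empty-vector signal, since losing β-TrCP may shift the baseline.

If wild-type activity drops to the mutant's level and returns with add-back, your heading holds for these cells. If wild type still outperforms the mutant in the knockout, that supports a ligase-independent role for the motif.

Activity that survives siRNA would not prove independence. HIV-1 Vpu can counter tetherin after knockdown, yet knockout can remove nearly all its motif-dependent activity. That is one protein, and labs disagree about it, so let your own cells decide.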